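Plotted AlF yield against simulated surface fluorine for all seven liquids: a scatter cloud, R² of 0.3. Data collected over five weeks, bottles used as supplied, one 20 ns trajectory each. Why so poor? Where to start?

If your liquids have different anions, I wouldn't expect one line. With ablated aluminum, anion chemistry can change AlF yield tenfold at similar fluorine exposure. Per exposed fluorine, triflate gives much less than bistriflimide, and tetrafluoroborate more.

Today, color your plot by anion and by date. If it groups by anion, compare only within each family. Even there, expect a trend rather than proportionality, since the aluminum probably reaches below the outermost layer. A date trend suggests drift.

With seven points, one bad liquid can also wreck R². If scatter remains within an anion, work through these in order:

- Plume and probe drift over five weeks can scramble yields. Remeasure all seven over a few days, bracketing each with one reference liquid at identical fluence.
- As-supplied bottles can carry water and surface-active impurities. Pump overnight at about 50 °C, and try second batches of outliers, since pumping won't remove surfactants.
- For viscous liquids, 20 ns may not equilibrate the surface. Compare trajectory halves and both slab faces. If they disagree, extend to 100 ns or more with independent starts.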